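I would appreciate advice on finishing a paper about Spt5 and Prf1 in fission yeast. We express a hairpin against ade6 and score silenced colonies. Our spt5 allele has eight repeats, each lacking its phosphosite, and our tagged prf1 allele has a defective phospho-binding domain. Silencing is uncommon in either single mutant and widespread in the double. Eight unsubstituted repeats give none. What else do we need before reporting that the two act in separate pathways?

You need the double mutant with all eighteen repeats. Removing ten repeats is a mutation in its own right, and it can produce strong synergy between changes that are epistatic at native length. This can happen with a clean control and with site mutants that silence equally at either length.

Order an eighteen-repeat array with every site substituted, and place it at endogenous spt5. Cross to obtain both lengths, with and without sites, with each prf1 allele. Among these eight strains, the short, unsubstituted array with mutant Prf1 tests whether truncation alone explains the enhancement.

Score biological replicates and give intervals. With negligible background and single-mutant frequencies a and b, expect a + b − ab under independence and roughly max(a, b) under epistasis. Calculate these separately for each length, remembering that low frequencies may not distinguish them.

Write your conclusion from the eighteen-repeat strains. Epistasis there, together with binding evidence, supports one pathway. Synergy only at eight indicates buffering by length, whose mechanism is unresolved.

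Finally, check cell separation, including tagged wild-type Prf1 with every array, because the tag can mimic a double-mutant defect.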